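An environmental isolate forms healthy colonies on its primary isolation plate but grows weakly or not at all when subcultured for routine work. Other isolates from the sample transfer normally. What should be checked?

Check first whether the subculture medium and conditions match the isolation plate. The likeliest explanation is that this isolate needs something the routine medium lacks, such as sea salts or a vitamin, or is inhibited by its richness. Compare the recipes, pH, temperature and atmosphere, and allow at least the original incubation time.

If those match, it may depend on neighbouring colonies for a growth factor or peroxide removal, or on nutrients carried over with the sample. Growth only beside a neighbour suggests the former, while rescue by filter-sterilised sample extract suggests the latter. Some colonies also die quickly while still looking healthy, so transfer young ones with a generous inoculum.

To separate these in one round, suspend a colony and streak it onto the routine medium, the original medium, the original with a cross-streak of a neighbour, and the original with sample extract. Add a dilute medium such as R2A at the appropriate salinity, since its low nutrient level and pyruvate help sensitive cells. Keep the plates from drying for two to three weeks, and adopt whichever works.

Save the primary plate and freeze some growth in 15 to 20% glycerol now. If nothing grows alone, maintain a mixed culture while you work out the requirement.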